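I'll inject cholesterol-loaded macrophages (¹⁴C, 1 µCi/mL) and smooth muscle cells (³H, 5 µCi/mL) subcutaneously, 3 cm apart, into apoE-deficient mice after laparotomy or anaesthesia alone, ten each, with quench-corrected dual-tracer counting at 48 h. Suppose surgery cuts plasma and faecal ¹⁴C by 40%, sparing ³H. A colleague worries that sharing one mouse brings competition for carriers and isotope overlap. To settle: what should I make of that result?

Let's take competition first. This assay was built around macrophages, and it relies on the injected cholesterol being a small addition to the host's pools. Does adding smooth muscle cells break that? A few million loaded cells carry very roughly 0.1 mg, released gradually, against several milligrams circulating in an apoE-deficient mouse. The depots are separate, and both groups get both, so competition is an unlikely source of a selective 40% fall.

Now we consider overlap. Carbon-14 spills into the tritium window, while very little goes the other way, and quench-corrected dual counting accounts for this. The fivefold tritium excess helps too. Any leftover spill would drag apparent tritium down with carbon-14, making the two look more alike.

Finally, the method assumes that label leaves through cellular efflux. Smooth muscle cells do export cholesterol, though generally with less ABCA1, so we compare each tracer with its own control, as a fraction of injected dose, with counts comfortably above background.

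We can take the result as it stands: surgery reduces macrophage-to-plasma-to-faeces cholesterol transport by about 40% over 48 hours, without detectably affecting transport from smooth muscle cells. Spared tritium argues against a general excretion defect and points to an early step, such as macrophage efflux.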